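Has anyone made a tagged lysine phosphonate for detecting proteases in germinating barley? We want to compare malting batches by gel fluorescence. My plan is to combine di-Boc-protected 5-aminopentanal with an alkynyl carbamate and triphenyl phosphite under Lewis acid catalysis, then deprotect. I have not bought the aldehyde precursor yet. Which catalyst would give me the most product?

Changing the aldehyde matters most. Two Boc groups prevent cyclisation, yet leave you with 5% or less, possibly because the Lewis acid strips one off. Use 5-azidopentanal and expect roughly 60–70%, even with the alkyne. Precedent is sparse, so try a small batch first.

For your phosphite, use catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, without reductants. Unmask the amine with polymer-supported triphenylphosphine in THF and water for about 72 hours. Small azides can explode, so use a shield, wash out inorganic azide beforehand and never distil.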